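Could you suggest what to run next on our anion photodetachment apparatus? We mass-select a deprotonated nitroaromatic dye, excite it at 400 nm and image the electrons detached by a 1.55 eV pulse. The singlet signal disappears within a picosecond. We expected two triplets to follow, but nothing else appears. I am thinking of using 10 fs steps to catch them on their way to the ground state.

Hold off on the finer scan, because those triplets might persist for a long time without yielding electrons. Detachment, like ionization, favors removing the excited electron without refilling the hole. Your final state is a neutral radical, and 1.55 eV may not reach the one required.

Start by computing the leading configuration of each anion state. Do the triplets separately, and mark any with no low singlet analogue, since your singlet signal cannot vouch for them. Delete the excited electron to identify each radical state. At the excited anion's geometry, calculate 1.55 eV − [E(radical state) − E(anion state)].

For results near or below zero, raise the photon energy comfortably past the gap and search at higher binding energy. Also consider broadband transient absorption with 400 nm excitation, sampling the picosecond range well. Paired decay and growth would suggest an accumulating intermediate, though cooling can look similar, so try two solvents. Those lifetimes will not be gas-phase values.

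If all channels prove comfortably open, return to rapid decay or overlapping bands as explanations.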